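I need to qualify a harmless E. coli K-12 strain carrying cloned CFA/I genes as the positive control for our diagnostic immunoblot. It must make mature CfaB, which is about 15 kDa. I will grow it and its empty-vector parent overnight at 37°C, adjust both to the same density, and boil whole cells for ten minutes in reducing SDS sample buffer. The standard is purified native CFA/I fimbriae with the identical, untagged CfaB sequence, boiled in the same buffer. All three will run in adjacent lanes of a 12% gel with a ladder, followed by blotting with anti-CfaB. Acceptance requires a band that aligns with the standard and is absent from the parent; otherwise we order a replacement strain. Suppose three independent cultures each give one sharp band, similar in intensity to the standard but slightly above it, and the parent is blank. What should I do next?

A band present in three cultures and absent from the parent is almost certainly a product of the cloned genes. What I cannot yet tell is whether it is mature. CfaB is made with a signal peptide of roughly 2 kDa, so uncleaved precursor would run slightly high, and that would be a real reason to reject the strain. A tag or sequence difference is excluded, and boiling both samples in the same reducing buffer makes unequal unfolding unlikely. Similar band intensities argue against an excess of CfaB itself.

But does the same protein have to reach the same position in these two lanes? One contains purified fimbriae, while the other contains entire cells, including their lipids and lipopolysaccharide. On an ordinary 12% gel, a 15 kDa protein runs close to the front, where separation from SDS micelles is poor. The short lipopolysaccharide of K-12 travels in that region too, and together with abundant small proteins it can displace a band without necessarily smearing it.

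Mature CfaB could therefore run slightly high simply because of what accompanies it. All three cultures would repeat the shift, since they share that background, and the blank parent lane has no band with which to reveal it. I could discard a good strain and then see its replacement fail in the same way.

The present blot gives me no firm basis for choosing between precursor and a lane effect, but one more can separate them. Before ordering anything, I would mix the standard into parent cells at the same loading, boil them together, and run this beside the test strain and the standard alone, with a further lane combining test lysate and standard. If the standard rises to match in parent lysate and the combined lane shows one sharp band, I would accept the strain. If the offset persists and the mixture gives a doublet, I would order the replacement.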